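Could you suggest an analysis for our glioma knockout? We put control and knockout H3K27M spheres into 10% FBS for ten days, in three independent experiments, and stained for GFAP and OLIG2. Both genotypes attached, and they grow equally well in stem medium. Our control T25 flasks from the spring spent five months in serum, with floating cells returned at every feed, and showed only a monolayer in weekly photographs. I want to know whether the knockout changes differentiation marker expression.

Most people would first compare the percentage of marker-positive cells between genotypes, and that is the right plan here.

Choose fields at random, hide the genotype labels, and apply the same thresholds throughout each experiment. For each marker, divide positive cells by total nuclei. Calculate the knockout-minus-control difference within each experiment, then report the mean and confidence interval, with three as your sample size. Report cell density too, since unequal survival can shift percentages.

A ten-day endpoint can mislead in lines whose controls flatten, die back and later regrow floating spheres. Those lines need four to five weeks in serum, a sphere count, and separate analysis of floating and attached cells, because attached controls can resemble knockouts. However, your controls have already spent five months in flasks, with their floating cells retained, and made no spheres. There is no late population to wait for, and extending the experiment would compare zero with zero.

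Score the slides you have, and describe the result as marker expression after ten days in serum.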